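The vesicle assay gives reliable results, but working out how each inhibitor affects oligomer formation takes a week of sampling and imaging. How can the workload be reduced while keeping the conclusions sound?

I'd let ThT kinetics do most of the work and use the vesicle assay to test a few predictions. Run each inhibitor at four or five doses in triplicate, unseeded, lightly seeded (about 2%) and heavily seeded (about 30%). Global fitting, for example in AmyloFit, separates effects on primary nucleation, secondary nucleation and elongation, and the fitted rates let you predict when production of on-pathway oligomers peaks.

Then image just three or four points at one informative dose: early lag, the predicted peak, shortly after it and plateau. Time these from each reaction's own curve, so that a delay isn't mistaken for suppression. Check the shortcut first by subsampling your existing time courses and seeing whether you reach the same conclusions.

Keep independent repeats and the untreated, blank and ionomycin controls. Also add inhibitor to one untreated aliquot just before measurement, because kinetics cannot reveal direct neutralisation of oligomers. Count strong and weak events separately. If a secondary-nucleation inhibitor suppresses either more than predicted, it may be neutralising a primary product, so check that population's timing and its response to seeds and an unrelated inhibitor before assigning its origin. Save full time courses for lead compounds, poor fits and results that contradict the prediction.

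If imaging is still the bottleneck, automate acquisition and counting, or rank compounds by plate-reader dye leakage, provided it is sensitive enough for your samples.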